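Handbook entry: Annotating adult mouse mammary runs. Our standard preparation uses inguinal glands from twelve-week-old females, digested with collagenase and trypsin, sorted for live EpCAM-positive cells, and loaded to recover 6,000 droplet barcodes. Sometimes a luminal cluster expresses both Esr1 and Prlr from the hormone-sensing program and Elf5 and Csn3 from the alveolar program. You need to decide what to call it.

1. Label it "suspected doublets." Attached neighbors can survive digestion and sorting, pushing estimated rates to roughly 30%. The loading chart counts only chance pairings.
2. Within each sample, average normalized expression for each parent, then average those two profiles. This imitates an attached pair.
3. Correlate the cluster's mean with this mixture and each parent, because related cells always correlate highly. Look for at least 0.99, with the mixture fitting best.
4. Remove it only if it also has higher UMI and gene counts than both parents, no distinctive markers, and concentrated DoubletFinder calls, since real intermediates remain possible.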